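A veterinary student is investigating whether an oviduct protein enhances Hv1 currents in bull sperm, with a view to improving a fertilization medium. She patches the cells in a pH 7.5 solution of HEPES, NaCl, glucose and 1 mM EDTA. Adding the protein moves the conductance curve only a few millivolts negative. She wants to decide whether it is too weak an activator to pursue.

Question 1: Why can she not yet call the protein weak?

Answer: Her baseline may already be stimulated. External EDTA or EGTA makes Hv1 open at lower voltages and can use up the response available to a protein. Expect roughly 40 mV of shift in HEK293T cells, but only around 10 mV in human sperm, where albumin remains effective. Neither figure can be assumed for bull sperm.

Question 2: Which recordings would settle the matter?

Answer: She should make a bath free of chelator and added divalent ions, then compare four pH-matched conditions: no addition, protein, 1 mM EDTA, and both. For each, she divides current by driving force and fits a Boltzmann function. The midpoint change with protein alone measures its activity. Comparing that with what it adds on top of EDTA reveals how much was hidden.

Question 3: Would a large effect seen only without EDTA prove that the protein merely scavenges zinc?

Answer: No, because saturated gating predicts the same pattern. She would need to express a channel mutant with low zinc affinity, see whether activation persists, and measure association independently, for example by single-molecule colocalization.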